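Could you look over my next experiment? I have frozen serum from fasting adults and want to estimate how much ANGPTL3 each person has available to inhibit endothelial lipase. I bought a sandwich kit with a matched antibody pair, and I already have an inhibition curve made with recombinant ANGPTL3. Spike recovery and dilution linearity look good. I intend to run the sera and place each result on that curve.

Change the assay before thawing the sera. Only trimerised ANGPTL3 inhibits this lipase. Recombinant protein is mostly trimer, whereas serum appears to contain mainly full-length monomer. Your kit counts both, probably overstating the active pool more than twofold, and neither recovery nor linearity would reveal that.

1. Split one N-terminal monoclonal into two portions. Biotinylate one for capture and label the other for detection. Capture occupies a monomer's only epitope, leaving oligomers to give signal.
2. Calibrate with wild-type protein confirmed as trimer by blue native PAGE.
3. Fractionate pooled serum on Superdex 200. Expect one early trimer peak, with an additional, larger, overlapping peak in your kit.
4. Repeat with separate wild-type and trimerisation-defective L124A spikes. Only wild type should appreciably raise the trimer signal.
5. Test purified ANGPTL3/8 and correct for any cross-reactivity.

Report trimer, total, their ratio and ANGPTL3/8. Evidence for monomer predominance is still thin, so check it in your fractions by immunoprecipitation and blue native PAGE. Even trimer values are not validated predictors of percentage inhibition in vivo.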